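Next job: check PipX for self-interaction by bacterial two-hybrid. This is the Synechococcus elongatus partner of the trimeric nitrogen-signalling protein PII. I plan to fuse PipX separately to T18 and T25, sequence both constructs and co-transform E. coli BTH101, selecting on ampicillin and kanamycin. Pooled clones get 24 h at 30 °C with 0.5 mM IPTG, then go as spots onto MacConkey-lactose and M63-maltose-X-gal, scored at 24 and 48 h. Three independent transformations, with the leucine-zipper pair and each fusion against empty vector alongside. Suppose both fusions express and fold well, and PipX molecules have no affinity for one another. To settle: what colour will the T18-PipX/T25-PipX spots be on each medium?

Adenylate cyclase complementation requires only that T18 and T25 be held close together. Two PipX molecules with no mutual affinity could therefore give a signal if something in the host binds both.

BTH101 has its own trimeric PII proteins, GlnB and GlnK. Cyanobacterial PII holds three PipX molecules on one face of its trimer, and PII is conserved well enough for the E. coli proteins to be likely PipX partners too. A host trimer loaded from a mixture of the two fusions would often carry both T18 and T25.

The question is whether enough such complexes would form. GlnB is constitutively present, GlnK rises if nitrogen becomes limiting, and the induced fusions should be plentiful enough to occupy several sites per trimer. Only modest cyclase activity is needed, because cAMP stimulates further fusion expression and colour accumulates over time. Bridging is therefore likely to be visible. The empty-vector controls would miss it, since unfused T18 or T25 is not recruited to PII.

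The T18-PipX/T25-PipX spots will most likely be pink to red on MacConkey-lactose and will grow blue on M63-maltose-X-gal, more clearly at 48 hours and possibly more weakly than the zipper pair. Empty-vector spots should stay pale on MacConkey and barely grow on M63. This would look like self-interaction despite the absence of direct binding. Repeating the assay in a cya strain lacking both glnB and glnK should abolish the PipX signal while leaving the zipper pair positive.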